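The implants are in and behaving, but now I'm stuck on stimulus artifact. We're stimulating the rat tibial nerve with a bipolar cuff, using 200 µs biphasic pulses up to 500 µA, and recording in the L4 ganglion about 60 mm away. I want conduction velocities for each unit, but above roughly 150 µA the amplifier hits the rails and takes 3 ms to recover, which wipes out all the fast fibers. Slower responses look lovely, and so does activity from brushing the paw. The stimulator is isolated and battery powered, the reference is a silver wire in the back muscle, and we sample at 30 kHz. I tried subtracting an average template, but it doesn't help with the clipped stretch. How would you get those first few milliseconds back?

I'd stop the amplifier saturating, starting by moving the reference from the back muscle to just beside the ganglion, so both inputs see similar artifact. Clipped data can't be recovered, and at 60 mm, fibers conducting at 60 m/s arrive in just 1 ms.

Then work through these in order:

- Try a quiet array site as the hardware reference for better impedance matching, and put a separate, large ground between cuff and ganglion.
- Clear fluid around the cuff, seal it with silicone, and twist its leads, keeping them away from the headstage. A tripolar cuff with joined outer contacts confines current further.
- Shorten pulses to 50 to 100 µs per phase and retitrate. Fast fibers have the lowest thresholds, so you may capture many below saturation.
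- Lower the gain if possible, and raise the hardware high-pass cutoff to about 300 Hz to speed recovery.
- If it still clips, trigger blanking or fast settle from just before the pulse until about 200 µs afterward. Failing that, borrow a wide-range, DC-coupled amplifier.

Once the trace stays in range, subtraction should work. Build the template from scaled subthreshold pulses, because averaging suprathreshold trials also subtracts your time-locked spikes. In a terminal experiment, crushing the nerve proximal to the cuff at the end gives you templates at full current.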